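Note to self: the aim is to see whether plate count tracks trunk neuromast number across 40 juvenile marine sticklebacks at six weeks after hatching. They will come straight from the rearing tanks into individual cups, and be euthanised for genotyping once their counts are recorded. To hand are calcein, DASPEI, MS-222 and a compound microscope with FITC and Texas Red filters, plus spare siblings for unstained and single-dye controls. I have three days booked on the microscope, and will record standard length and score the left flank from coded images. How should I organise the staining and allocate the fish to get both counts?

Forty fish over three days is about thirteen a day. At ten minutes per imaging session, even two sessions each come to under five hours daily, so microscope time allows both counts on every fish. That matters, because splitting the fish between dyes would leave no individual pairs to correlate.

The tempting shortcut is a combined stain, with calcein read through FITC and DASPEI through Texas Red. But DASPEI is excited best by blue light and emits broadly in the yellow and orange, so it appears through FITC and may be weak under Texas Red excitation. Neuromasts are only tens of micrometres across, and many sit directly over plates that are far larger and accumulate calcein heavily. Small spots could disappear against that bright background. Worse, fish with more plates would lose more neuromasts from the count, biasing the very relationship I want. Single-dye controls would reveal the overlap without removing it.

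The two signals also have very different lifetimes. Calcein stays in bone for weeks or longer, whereas DASPEI labels living cells within minutes and fades over hours. Leftover DASPEI dots are unlikely to hide or mimic a whole plate, so the interference runs mainly one way. DASPEI needs live fish, and MS-222 can reduce hair-cell dye uptake, so staining belongs before anaesthesia. Individual cups preserve identity, and fish straight from the tanks carry no earlier label.

At six weeks, plates are probably still being added, so both counts could rise simply with size. Standard length is already being recorded and can enter the analysis, with the conclusion applying to juveniles.

I'll use all forty for both counts, in staggered daily batches. Each gets DASPEI first, then a rinse, light anaesthesia and left-flank imaging through FITC. After recovery in its cup, it gets calcein and a thorough rinse, followed by plate imaging, length measurement and euthanasia once the counts are recorded. On the first morning I'll take the spare siblings through that sequence alongside the controls, and if residual glow blurs the plate edges, I'll lengthen the final rinse before starting the forty.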